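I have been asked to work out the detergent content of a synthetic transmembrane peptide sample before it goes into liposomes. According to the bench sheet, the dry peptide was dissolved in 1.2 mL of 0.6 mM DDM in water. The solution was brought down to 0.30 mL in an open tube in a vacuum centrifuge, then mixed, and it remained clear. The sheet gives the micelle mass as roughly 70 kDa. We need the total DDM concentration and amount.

My first thought is to multiply by four. Is there any reason not to?

That shortcut fails when a sample is concentrated through an ultrafiltration membrane, because detergent can leave in the filtrate. Micelle mass would not tell me how much. Dilute DDM goes through a 50 kDa polyethersulfone device almost freely, yet builds up over regenerated cellulose of the same rating. For such a sample, I would need a retention factor matched to the device and starting concentration.

This one was evaporated in an open tube, though. It met no membrane and produced no filtrate. DDM is not volatile, so water left and the detergent stayed. The micelle mass is irrelevant, and ordinary conservation of mass applies.

The amount is 0.6 mM × 1.2 mL = 0.72 µmol. Dividing by 0.30 mL gives 2.4 mM.

The peptide went in dry, and whatever DDM it has since bound came from that same supply, so I have nothing to add. I will report 2.4 mM total DDM, or 0.72 µmol, and pass the sample on.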